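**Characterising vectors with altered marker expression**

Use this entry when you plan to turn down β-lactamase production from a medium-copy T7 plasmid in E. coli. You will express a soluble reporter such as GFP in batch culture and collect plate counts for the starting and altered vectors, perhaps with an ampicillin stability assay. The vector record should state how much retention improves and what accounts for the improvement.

Longer antibiotic survival and better retention can occur together without the first causing the second. With superfolder GFP on pET15b in BL21(DE3) grown in LB, the improvement is essentially as large when ampicillin is absent. Whether selection contributes with other proteins, carbenicillin or other markers is not established, so test each new combination.

1. **Set a dose for each vector.** It must kill the bare host and allow full plating of carriers, or dead carriers will look like plasmid loss. In the system above, use ampicillin at 100 µg/mL for the standard marker and 20 µg/mL for the weak one, in liquid and solid media. Verify yours, as some backbones cannot tolerate even 20 µg/mL.

2. **Induce both vectors with and without antibiotic.** This step matters most. Only removing the drug shows whether the improvement needs it, however many replicates or half-life measurements you collect.

3. **Run matching uninduced cultures.** They show whether loss depends on expression. In the GFP system, they keep the standard plasmid overnight even without selection.

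4. **Take a time course.** Induction at two hours, with samples six hours later and after overnight growth, is workable. Move sampling earlier if both cultures are overrun, because the weak marker only delays loss.

5. **Plate on selective and plain agar.** The selective count divided by the plain count gives retention, which allows for differences in culture density.

6. **Calculate the improvement twice.** Subtract starting-vector retention from altered-vector retention with antibiotic, and then without it. Comparing these two values tests the role of selection.

7. **Complete the record.** If the improvement falls without antibiotic, enter that selection contributes. If it stays similar, list drug stability separately and mention reduced burden only as a possibility, since this test does not identify the cause. Record that vector's improvement as independent of selection in the expression culture.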